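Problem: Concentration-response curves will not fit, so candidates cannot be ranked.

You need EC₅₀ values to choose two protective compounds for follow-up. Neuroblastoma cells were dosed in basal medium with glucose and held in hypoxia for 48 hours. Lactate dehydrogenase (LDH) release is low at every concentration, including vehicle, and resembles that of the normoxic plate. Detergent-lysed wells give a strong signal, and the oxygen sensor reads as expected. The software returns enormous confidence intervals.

**Likely cause:** There is too little injury to fit, and constraining the curves cannot supply it. Dosing without serum can prevent most hypoxic damage, apparently because resting cells use less ATP making protein.

**Remedy:** Repeat the exposure in full serum, using cells that have never been starved.

1. Gas complete medium containing 10% fetal calf serum with 95% N₂/5% CO₂ for about 15 hours. Apply it just before hypoxia.
2. Compare serum-containing and serum-free wells at 24, 48 and 72 hours, alongside normoxic partners. Find a clear, submaximal injury.
3. Rerun the dilutions under those conditions, with 5 µg/mL cycloheximide as the protected control.
4. Fit percent release, 100 × (sample − blank)/(maximum − blank), using matching cell-free blanks and condition-specific Triton maxima.

**Before ranking:** Measure protein synthesis with each active compound. Anything that slows translation is likely to score well.

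**Caution:** Laboratories report mixed effects of serum. Protection by withdrawal rests on a single line, and certain glioma and lung cancer lines respond in the opposite direction. Step 2 tells you whether this diagnosis fits your cells.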